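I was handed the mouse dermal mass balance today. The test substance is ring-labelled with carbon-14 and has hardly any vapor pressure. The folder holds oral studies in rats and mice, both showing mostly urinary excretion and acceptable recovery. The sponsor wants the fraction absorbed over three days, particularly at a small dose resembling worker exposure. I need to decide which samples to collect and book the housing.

My answer will be a sum, so which exits could I miss? Breath is one. A nonvolatile ring compound can still yield ¹⁴CO₂, and rats cannot tell me whether mice make it. Could the oral mouse balance limit the loss? No, because route and dose are changing. At a small dermal dose I could miss around a quarter of what was absorbed. The evidence for that size is slim, so I need my own measurement.

I'll book sealed, flow-through glass chambers, one mouse each, with dose sites guarded. The exhaust will pass through two isopropanol traps and then two of 1 N NaOH, all iced. I'll swap them at 4, 8, 12 and 24 hours, then daily, counting each to spot breakthrough.

Exhaled CO₂ and volatiles go into the absorbed total with urine, rinse, feces, gut contents, tissues and carcass. Washed site skin gets its own line. Even with recovery inside 90–110%, I'll weigh the gap against the absorbed amount. The traps stay unless a matching three-day pilot finds negligible label in them.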